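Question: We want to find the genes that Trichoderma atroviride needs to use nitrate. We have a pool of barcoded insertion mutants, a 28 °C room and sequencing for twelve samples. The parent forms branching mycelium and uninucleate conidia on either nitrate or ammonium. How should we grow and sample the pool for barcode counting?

Best answer: Start from the fact that your competitors grow as connected networks. Pooled counts are dependable when many separate individuals mix and their luck averages out. Filaments fuse and stay together, so early accidents probably decide much of the final biomass. If you harvest this fungus as mycelium from flasks, expect replicate fitness scores to correlate at only about 0.1, which could bury modest nitrate defects among chance hits even if the strongest still show.

Go from spore to spore on agar, where limited evidence puts the correlation near 0.6. Revive the pool on supplemented rich agar, then split fresh conidia among a starting reference, nitrate plates and otherwise identical ammonium plates. After about 84 hours, collect and mix each replicate's new conidia for DNA. Mutants that simply sporulate badly will drop on both media, so call only genes depleted against both the reference and the ammonium control.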